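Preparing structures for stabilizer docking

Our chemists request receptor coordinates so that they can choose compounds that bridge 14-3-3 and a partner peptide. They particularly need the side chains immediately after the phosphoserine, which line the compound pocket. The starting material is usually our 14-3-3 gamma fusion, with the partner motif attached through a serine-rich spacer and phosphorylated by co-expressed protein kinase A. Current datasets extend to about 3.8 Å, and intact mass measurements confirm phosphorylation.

1. List all tail serines and threonines, with arginines two or three positions away on either side. A phosphorylated spacer serine may bind backwards, so a copied consensus model could line the docking pocket with the wrong residues. How often this happens is unknown.
2. Calculate peptide-free maps to limit bias. An isolated peak may be sulfate.
3. Measure between the alpha carbons of the bound residue and each nearby conserved C-terminal tryptophan, including symmetry mates, because tails often bind neighbors. Reject candidates n residues later if every distance exceeds about 3.5 × n Å.
4. Trace the tether and count its residues. This matters most, because a short distance allows a loop, whereas a continuous path too short for the intended count implicates the spacer.
5. Refine feasible candidates identically in both directions, comparing omit density and geometry. Treat grooves separately, since occupants can differ.
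6. Remake the spacer without serine or threonine and compare density. Mass spectrometry shows phosphorylation but cannot show which site is bound.
7. Release coordinates only when register and direction are supported. Otherwise, supply backbone and phosphate marked as ambiguous, and postpone docking.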